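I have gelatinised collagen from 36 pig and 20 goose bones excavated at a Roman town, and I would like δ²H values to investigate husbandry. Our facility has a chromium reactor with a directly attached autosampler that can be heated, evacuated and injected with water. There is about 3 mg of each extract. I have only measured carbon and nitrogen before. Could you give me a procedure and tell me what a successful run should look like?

Some collagen hydrogen trades places with hydrogen in water, so you must measure that share and remove its contribution. With the procedure below, expect it to be near 6%, and usually between about 5% and 10%.

You will often read 17–25%. Those estimates were mostly obtained offline, where re-adsorbed water may exaggerate exchange. They are a poor guide for your equipment even after halving, and borrowing one can shift corrected values by tens of per mil.

1. Obtain two well-separated waters, such as −120‰ and +930‰. This 1050‰ interval should produce aliquots about 60–65‰ apart, although 45–105‰ is credible.
2. Weigh two 0.3–0.4 mg aliquots per bone into silver capsules, making one batch for each water.
3. Add open keratin standards, caffeine as a non-exchanging control, and sealed reference waters to both batches.
4. Flush the loaded carousel at 200 mL/min for at least 20 minutes. Evacuate it, introduce that batch's water, and hold at 60°C for two hours.
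5. Remove the remaining vapour and analyse over chromium at 1100°C without admitting air.
6. Find each bone's fraction from f = (δheavy aliquot − δlight aliquot) / [α(δheavy water − δlight water)]. Record α, the fractionation factor between exchangeable hydrogen and water. Using 1.08 instead of 1 moves f by only about half a percentage point.
7. For either aliquot and its water, compute δexchangeable = α(δwater + 1000) − 1000. Then report δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f).

Let the standards tell you whether the run succeeded, aiming for precision near 2.5‰. If they behave, accept fractions of 5–6% without extending the treatment or dismantling seals. Fractions close to zero warrant a look at vapour delivery, while those well beyond 11% warrant checks for dampness or contamination.

These expectations rest largely on one laboratory's experience, and results from others are mixed. Check them on a handful of your pigs and geese first, and establish them afresh if you raise the temperature.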